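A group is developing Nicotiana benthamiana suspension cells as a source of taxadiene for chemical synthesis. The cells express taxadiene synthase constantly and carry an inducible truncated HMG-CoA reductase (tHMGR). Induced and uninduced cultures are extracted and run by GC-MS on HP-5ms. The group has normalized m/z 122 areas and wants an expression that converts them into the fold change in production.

The induced enzyme is tHMGR, which in this species raises a native compound eluting just ahead of taxadiene and sharing m/z 272, 257, 122 and 107. Each area is therefore T + X, the taxadiene signal plus the host signal. The measured ratio, (T₁ + X₁)/(T₀ + X₀), can rise while T stays constant.

X is uncertain in suspension cells, so test for it. Induce tHMGR in cells lacking the synthase, making T zero, and examine full scans for X's extra ions, 218, 203, 175 and 147. If X appears, separate the peaks chromatographically and calculate T₁/T₀.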